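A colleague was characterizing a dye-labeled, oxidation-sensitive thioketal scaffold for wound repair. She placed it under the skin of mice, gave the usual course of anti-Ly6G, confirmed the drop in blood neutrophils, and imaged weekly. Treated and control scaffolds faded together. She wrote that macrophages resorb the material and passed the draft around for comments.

The draft should say that depleting circulating neutrophils did not appreciably change resorption and that their role is unresolved. Survivors keep entering an implant, and a small remainder may provide all the oxidant needed. Nothing here tests macrophages.

My main request is a comparison of gp91phox-deficient mice with sex- and background-matched controls, because this disables the oxidative burst however many cells arrive. Report baseline-normalized fluorescence, half-life and any plateau.

Please also follow scaffolds after irradiation and stem cell transplantation, counting their cells before and as fading starts. Include a hydrolyzing material, which should be indifferent to irradiation. For the antibody experiment, give treated-to-control explant count ratios early and near the control half-life, with intracellular Ly6G staining.

If the mutants retain their scaffolds and fading in transplanted mice accompanies returning neutrophils, functional neutrophils probably matter. Separating them from macrophages would still take neutrophil-restricted deletion or rescue with normal neutrophils. This reasoning rests on limited evidence from hyaluronic acid, so these tests must show whether it holds for her polymer.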